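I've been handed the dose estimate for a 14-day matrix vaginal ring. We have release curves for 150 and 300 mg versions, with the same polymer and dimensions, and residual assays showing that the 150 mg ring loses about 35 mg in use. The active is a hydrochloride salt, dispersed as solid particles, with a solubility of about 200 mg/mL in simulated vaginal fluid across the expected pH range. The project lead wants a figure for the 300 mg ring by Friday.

Is there any reason to distrust matrix scaling? It fails when a poorly soluble drug saturates the 0.5–0.75 mL of fluid around the ring. Removal of dissolved drug then sets the pace, and a stronger ring delivers about the same mass as a weaker one.

Our salt dissolves at 200 mg/mL, though. Half a millilitre could hold 100 mg, which exceeds the entire fortnight's release even if none were absorbed. Actual output averages 2.5 mg a day, so the fluid should stay far from saturation, including during the early burst. I have no ceiling to model and no reason to calibrate a slowing factor for each strength.

I'll use the ordinary square-root relation for drug dispersed in a matrix. The estimate is 35 × √(300/150), or about 49 mg over 14 days. Both rings would retain more than three quarters of their contents, so depletion won't upset the calculation. I'll check that our bench curves differ by roughly 1.4-fold and send 49 mg as the prediction.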